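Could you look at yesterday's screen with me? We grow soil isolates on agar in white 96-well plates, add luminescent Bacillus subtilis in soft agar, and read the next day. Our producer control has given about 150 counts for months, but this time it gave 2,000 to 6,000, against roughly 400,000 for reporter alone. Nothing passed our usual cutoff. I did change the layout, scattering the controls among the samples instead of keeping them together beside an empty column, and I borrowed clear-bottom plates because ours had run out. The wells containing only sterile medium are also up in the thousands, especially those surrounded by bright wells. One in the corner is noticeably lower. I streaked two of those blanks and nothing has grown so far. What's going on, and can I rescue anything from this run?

Your best bet is optical crosstalk from the clear-bottom plates. Light travels through the transparent base into neighbouring wells, and scattering the controls put them beside bright wells for the first time. A leak of just 0.5 to 1.5% of 400,000 explains your numbers, and the corner blank is lower because it has fewer neighbours. Reporter contamination is much less likely given the clean streaks, though keep them another day.

Your producer is probably working normally, with real hits hidden under the raised background. If you still have the plates, try these today:

- Reread from the top, with the correct plate definition and the lowest safe read height. Matt black backing may reduce reflections, but won't stop light travelling within the base.
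- Move the agar from a few blanks and producer wells into an opaque white plate, well away from anything bright. If the counts collapse, it was crosstalk. If they still glow, suspect reporter carryover in the blanks or incomplete inhibition in the controls.

You can probably rescue the strong hits from the existing data:

- Plot each blank against the summed signal of its neighbours, giving diagonals less weight. If that gives a reasonable line, use it to subtract the predicted leak from every well.
- Check that the corrected producer controls now resemble the corrected blanks, and shortlist isolates within or near their range. Your usual cutoff won't apply, because subtraction leaves extra noise.
- If you have too few blanks for that, simply take everything below about 3% of reporter alone, or 12,000 counts.

Retest the shortlist in solid white plates, since this run can't separate complete killing from nearly complete inhibition. If the controls don't stand clear of most samples, repeat the whole run.

Keep the scattered controls, but first read one bright well surrounded by sterile ones. Even white plates leak a little, and your old cutoff may have been too strict for hits with bright neighbours.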